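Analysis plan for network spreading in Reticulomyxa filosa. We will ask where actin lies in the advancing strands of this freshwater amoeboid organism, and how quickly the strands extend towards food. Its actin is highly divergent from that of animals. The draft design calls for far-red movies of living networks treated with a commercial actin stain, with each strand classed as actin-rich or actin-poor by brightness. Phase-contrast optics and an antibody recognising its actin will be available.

Brightness arises from probe entry and binding as well as actin content. Living cells of the archaeon Ca. Lokiarchaeum ossiferum stain with original FastAct but hardly with SiR-actin or FastAct_X, and their protrusions extend at around half the unstained speed in FastAct movies. Whether Reticulomyxa shares either problem needs checking, or we risk misclassifying strands and understating speeds.

We will therefore treat portions of one culture identically with each probe or solvent alone. Strands will be classified only with the least disruptive probe that exceeds the solvent background and reproduces the antibody pattern. Extension rates will come from unstained networks in phase contrast.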